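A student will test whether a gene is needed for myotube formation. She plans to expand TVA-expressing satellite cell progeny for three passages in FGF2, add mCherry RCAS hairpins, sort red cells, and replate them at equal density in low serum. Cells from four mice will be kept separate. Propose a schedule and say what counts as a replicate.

Model answer: Unequal infection rates are of little concern, because only sorted cells are compared. More interesting is that cells are driven into the state a tool favors before it is applied. Such preparation can be needless, and can destroy what one meant to measure. Injuring muscle to admit RCAS spoils a quiescence experiment in this way, whereas repeated tail-vein dosing with concentrated virus can give a scorable knockdown without injury. That route has a mixed record and should be piloted by those who need it.

The harm requires a resting state to lose, however. Passaged myoblasts are already cycling, and the question concerns their differentiation. She should infect them during growth, allow about three days for expression, sort, and score fusion after about three days in low serum. Each mouse's culture, split between targeting and scrambled hairpins, is one replicate, giving four pairs.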